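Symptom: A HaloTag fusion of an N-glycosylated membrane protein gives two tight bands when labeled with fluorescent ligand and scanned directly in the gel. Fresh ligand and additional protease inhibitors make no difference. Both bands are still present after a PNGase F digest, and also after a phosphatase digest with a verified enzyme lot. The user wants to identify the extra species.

This pattern can arise when the forms differ by phosphate, but glycans mask the shift or the folded glycoprotein protects the site. Verifying the enzyme lot addresses neither problem.

To check, apply the enzymes consecutively to the same material. Denature it, counter the SDS with nonionic detergent, remove the N-glycans, and add phosphatase with cofactors. Scan it beside an identically handled sample lacking only phosphatase. Collapse into one band with the total fluorescence preserved suggests phosphorylation. This behavior is sparsely documented, so record the cause as unresolved until you have compared those lanes.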